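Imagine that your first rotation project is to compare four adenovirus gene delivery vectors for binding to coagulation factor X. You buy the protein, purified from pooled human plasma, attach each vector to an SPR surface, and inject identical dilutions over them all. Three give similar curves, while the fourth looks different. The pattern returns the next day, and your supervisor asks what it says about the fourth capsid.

You cannot say yet. Factor X is the precursor of a protease, factor Xa, and plasma preparations can contain enough of that enzyme to upset these measurements. Only some adenovirus types are affected. Giving everyone the same stock therefore does not make the contaminant cancel out, and an artifact can repeat perfectly well.

A gel may miss it, and a sizing column separates the two proteins poorly. So you disable it. Add GGACK, an irreversible active-site inhibitor, to 125 µM, and keep the tube on ice for half an hour. Dialyze at 4°C into HEPES saline containing 1 mM calcium and 0.5 mM magnesium, determine the concentration again, and repeat all four measurements. Factor X still binds hexon, because it uses its separate Gla domain.

Now, this is a practical observation, with no established size or direction. Capsid cleavage is plausible but unproven. You can check your own vectors by running treated and mock-treated protein side by side. Use freshly immobilized particles for each, since washing cannot repair a cut protein.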